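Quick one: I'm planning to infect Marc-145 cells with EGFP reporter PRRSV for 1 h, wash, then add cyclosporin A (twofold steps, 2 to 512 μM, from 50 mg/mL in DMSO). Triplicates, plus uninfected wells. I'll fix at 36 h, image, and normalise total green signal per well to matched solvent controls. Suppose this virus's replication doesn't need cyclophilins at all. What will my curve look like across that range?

Let's draw the flat line at 100% that cyclophilin independence would suggest, then ask what else differs between a drug well and its solvent control. The stock is about 42 mM, so 512 μM brings roughly 1.2% DMSO. That may stress the cells a little, but matching the solvent at each dose largely cancels it.

What doesn't cancel is the effect of cyclosporin A on the host. Total green signal depends on how many cells remain attached and how well they make protein. At tens of micromolar, this very lipophilic drug commonly disturbs membranes, mitochondria and cell growth, and we are going roughly tenfold beyond that for about 35 hours. Losing half the productive cells would look like 50% inhibition, and losses at least that large are likely at the top doses. Uninfected wells read only for green won't warn us, because they are dark whether alive or dead.

We also exceed the drug's aqueous solubility, roughly tens of micromolar at best, although serum carries more. The upper wells will probably contain precipitate, which could make the curve level off or turn erratic, but we can't count on that to protect the monolayer.

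So we should expect a falling curve that looks antiviral even though the virus doesn't need cyclophilins. As a rough estimate, it will sit near 100% at the lowest few doses, start dropping around 16 to 64 μM, and be low or near background by 128 to 512 μM. To interpret it, we should count nuclei, score the percentage of cells that are green, and measure ATP in uninfected cells given the same doses for the same time. Only inhibition at soluble, non-toxic doses suggests an antiviral effect, and under your assumption that part of the curve should be roughly flat.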